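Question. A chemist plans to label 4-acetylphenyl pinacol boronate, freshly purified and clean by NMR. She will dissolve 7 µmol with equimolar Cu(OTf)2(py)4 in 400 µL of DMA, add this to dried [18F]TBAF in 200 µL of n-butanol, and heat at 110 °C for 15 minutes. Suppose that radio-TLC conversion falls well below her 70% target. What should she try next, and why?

Model answer. Degraded precursor would be the usual suspect, but this material is freshly purified and checked. More significant is that two of the three reacting components share a stock solution. Premixing is a chemical choice, because it decides which partner a metal encounters first and may bypass an intermediate that makes the later steps easier.

Here copper meets boronate first, whereas the more productive route probably begins with a copper–fluoride complex that assists transmetalation. Her result may therefore understate what 7 µmol can deliver. Raising the loading would probably help, which would seem to confirm a mistaken diagnosis of too little precursor.

She should first repeat the reaction with unchanged amounts and the boronate added last. The copper complex, dissolved separately in 100 µL of DMA, is stirred with the butanolic fluoride for 5 minutes at room temperature. The boronate then follows in the other 300 µL, and heating proceeds as before. This can roughly double conversion at low loading. That figure is empirical and thinly supported, so she should compare replicates of the two sequences, and increase the precursor only if the pre-stirred reaction also misses her target.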